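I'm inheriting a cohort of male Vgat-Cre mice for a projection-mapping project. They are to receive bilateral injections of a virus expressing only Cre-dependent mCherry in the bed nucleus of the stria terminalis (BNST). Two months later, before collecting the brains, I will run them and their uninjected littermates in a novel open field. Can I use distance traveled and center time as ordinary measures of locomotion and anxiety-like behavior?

The virus carries nothing but mCherry, so the labeled neurons stay alive. I would worry if we were killing them: bilateral diphtheria toxin A ablation of BNST GABAergic cells leaves essentially all male mice epileptic at two months, and a seizure in a new arena can resemble reduced exploration. A reporter alone does not produce that epilepsy, so this design gives me no reason to add seizure scoring or EEG. I'll run the standard open field, read distance and center time as usual, and then section the brains for tracing.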